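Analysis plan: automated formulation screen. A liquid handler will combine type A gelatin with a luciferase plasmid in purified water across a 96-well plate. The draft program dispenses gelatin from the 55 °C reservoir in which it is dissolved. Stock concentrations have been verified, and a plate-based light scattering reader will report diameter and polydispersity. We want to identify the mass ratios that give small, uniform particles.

Most people would run the program and rank the wells by size. However, mixing at 55 °C can roughly double diameters and broaden distributions, so useful ratios could be rejected. We will dissolve the gelatin hot, then bring the reservoir, plasmid and plate to 37 °C before dispensing. Only wells mixed after equilibration will enter the ranking. Because the temperature evidence comes from one vortexed formulation, control wells mixed at 23 and 55 °C will check it on this robot. Any stabilization by cycling between 55 and 0 °C will follow assembly.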